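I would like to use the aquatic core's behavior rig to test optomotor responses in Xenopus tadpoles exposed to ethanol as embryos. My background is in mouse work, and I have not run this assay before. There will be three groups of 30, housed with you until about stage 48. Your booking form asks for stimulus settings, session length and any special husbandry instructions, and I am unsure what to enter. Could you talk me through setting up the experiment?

For the stimulus, I'd request high-contrast black and white stripes, about 20 degrees wide, rotating once every 20 seconds. Allow 10 minutes of acclimation, then five minutes per direction, with video. At five tadpoles per dish, your 18 dishes need about eight hours including changeovers.

For husbandry, request 0.1× MMR at 20 to 22°C, a 12:12 light cycle, daily medium changes and six coded dishes per group. Feed from stage 45, but write: "Move all groups into clean medium 24 hours before testing. No food until testing ends." Well-fed tadpoles often swim too little to score.

Match by stage, since ethanol can delay development, and note eye size. Interleave groups and score blind as with, against or stationary. Treat each dish as your replicate, like a mouse litter.

Book a pilot hour with spare untreated tadpoles first, fasted the same way, aiming for roughly 75% following. The best fast length is uncertain, so check that most swim and stay healthy.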